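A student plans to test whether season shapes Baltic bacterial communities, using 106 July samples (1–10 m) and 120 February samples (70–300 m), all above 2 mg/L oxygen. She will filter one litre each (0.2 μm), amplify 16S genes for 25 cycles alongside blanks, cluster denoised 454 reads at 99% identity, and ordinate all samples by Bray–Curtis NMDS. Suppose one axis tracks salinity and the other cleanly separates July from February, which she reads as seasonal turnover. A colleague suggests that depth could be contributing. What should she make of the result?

She cannot attribute the separation to season. It shows that summer surface communities differ from winter deep communities, and depth could account for much or all of that difference.

Every July sample comes from 1–10 m and every February sample from 70–300 m. Relabelling the points "shallow" and "deep" would therefore give exactly the same two groups. This would matter little if depth had only a slight effect over that range, but the Baltic is strongly stratified. In its central basins, a permanent halocline at roughly 60–80 m limits winter mixing. The water below is dark, saltier and usually poorer in oxygen, and it supports nitrifiers and organisms living on sinking material. Sunlit surface water supports cyanobacteria and bacteria using fresh phytoplankton products. Samples from these layers would be expected to separate even if collected on the same July day.

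Keeping oxygen above 2 mg/L excludes the most oxygen-starved communities, but does not make the habitats equivalent. Nor does the salinity axis remove the depth effect, since light, temperature and food supply can differ between layers at the same salinity. That axis supports an association with salinity, although it may blend horizontal and vertical gradients, so she should examine it within each set separately.

Seasonal turnover may well contribute, especially at the surface, but these data cannot measure its share. Having 226 samples does not help, and adding depth as a covariate would require extrapolating across a gap where the seasons never overlap.

To test season, she should sample the same stations at matching depths in both months, ideally over several years. The simplest repair is to add February samples from 1–10 m at the July stations, then compare months within that layer while accounting for station and salinity.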